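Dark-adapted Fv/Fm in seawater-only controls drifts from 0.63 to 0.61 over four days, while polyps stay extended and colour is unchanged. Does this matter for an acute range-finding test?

No, a fall from 0.63 to 0.61 doesn't matter for a range-finder. It is about 3%, which is within ordinary measurement and day-to-day variation, and both values are normal for many healthy corals. With extended polyps and unchanged colour, your controls are doing well. Small shifts like this often follow the move from holding tank to test lighting.

Compare each treatment with the controls measured on the same day, which accounts for any shared drift, and report the starting and final control values. You can then choose your definitive concentrations to span the range from no obvious response to a strong one.

For that test, measure at the same time of day, after the same dark adaptation, usually 20 to 30 minutes, and keep the instrument settings fixed. A short spacer made from tubing holds the probe at a constant distance, and averaging two or three separate spots per fragment reduces noise.

I would only investigate if controls kept falling to around 10% below their starting value, or began to pale or stay retracted. In that case, check first that light and temperature match the holding tank.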